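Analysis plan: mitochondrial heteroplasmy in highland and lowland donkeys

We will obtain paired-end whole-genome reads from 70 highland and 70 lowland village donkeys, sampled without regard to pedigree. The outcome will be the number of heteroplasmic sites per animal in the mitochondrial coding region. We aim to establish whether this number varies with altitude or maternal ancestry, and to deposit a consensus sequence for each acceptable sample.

Rationale. Every animal will be scored against a reference from its own mitochondrial clade. Donkeys have two deep clades, and reads from each yield far more mixed sites on the other's reference, even at high depth with stringent filters. Using the standard Clade B reference throughout would inflate Clade A counts. If clade proportions vary with altitude, that inflation would also pass for an altitude effect.

Clade assignment. Reads will first be aligned to NC_001788 with BWA-MEM. We will remove duplicates and quality-failed reads and retain properly paired primary alignments with mapping quality greater than 30. ANGSD consensuses will require a minimum base quality of 20 and a minimum depth of 5. A tree of their coding regions will place each animal in Clade A or B. No sample will be rejected for mixed or missing sites at this stage.

Remapping. Clade A samples will be realigned to MK982180 under identical settings, and their consensuses rebuilt. Clade B samples will remain on NC_001788. This is the principal safeguard, because it largely removes the artificial clade difference and also recovers missing positions.

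Counting. A coding-region site will be scored as mixed when its minor-base frequency is at least 0.15 in the matched alignment.

Consensus quality. Samples above the boxplot upper whisker for mixed or missing sites will be withheld from deposition. The whisker is the largest value no more than 1.5 interquartile ranges above the third quartile, and it will be set separately by clade if the distributions differ. A reduced count will not be taken as proof of purity, because remapping could move contaminant reads below the threshold.

Comparison. We will model mixed-site counts on altitude and clade, using only the MK982180 counts for Clade A and the NC_001788 counts for Clade B.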